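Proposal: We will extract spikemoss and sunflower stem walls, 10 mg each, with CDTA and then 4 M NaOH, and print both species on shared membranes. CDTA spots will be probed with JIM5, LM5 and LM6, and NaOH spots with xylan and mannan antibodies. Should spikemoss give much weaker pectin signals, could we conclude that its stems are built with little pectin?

Review: Uneven colour development between membranes is no concern, since the species are printed together. My reservation is that one fraction speaks for the whole wall. A fraction's signal reflects both how much polymer exists and how readily it dissolves, so a difference in solubility can pass for a difference in abundance. Here CDTA would undersample the spikemoss, and you could report a pectin-poor stem with most of the signal sitting in unprobed spots.

Unlike most land plants examined, spikemosses release homogalacturonan, galactan and arabinan epitopes effectively only in NaOH, for unknown reasons. Please put all three pectin antibodies on that extract too. This includes JIM5, which still detects homogalacturonan after 4 M NaOH despite its preference for partly esterified chains. Add LM19 to catch unesterified chains that it may miss. Before describing pectin as scarce, measure sugars in the starting walls, both extracts and the final residue.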